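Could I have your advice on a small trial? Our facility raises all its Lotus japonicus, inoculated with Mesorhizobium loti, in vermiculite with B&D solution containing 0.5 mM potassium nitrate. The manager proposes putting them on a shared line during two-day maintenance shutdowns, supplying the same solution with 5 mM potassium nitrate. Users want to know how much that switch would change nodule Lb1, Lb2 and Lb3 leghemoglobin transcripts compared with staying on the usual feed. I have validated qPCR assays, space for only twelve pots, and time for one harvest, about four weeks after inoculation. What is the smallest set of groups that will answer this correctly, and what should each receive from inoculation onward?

The exposure your users face is a tenfold rise in nitrate for two days, on plants that formed their nodules at 0.5 mM. Giving 5 mM from inoculation would alter nodule number and development, so any leghemoglobin difference would partly reflect different nodules. Both groups therefore need the same history until the simulated shutdown.

Two days should be long enough to register a response. Nitrate signalling begins within hours, and transcripts turn over much faster than the large pool of leghemoglobin protein, so expression can fall while nodules remain pink. Solution held in the vermiculite will slow the rise in nitrate, but it would do so during a real shutdown too, so the shared line's ordinary watering gives the relevant dose.

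A nitrate-free group might seem a cleaner baseline, but 0.5 mM permits good nodulation and is the feed your users actually want compared. A pre-switch sample is also unnecessary, because controls harvested alongside the treated plants account for age. Recovery afterwards is a separate question, and harvesting as the exposure ends measures the change the shutdown has produced.

That leaves all twelve pots for one comparison. Plants sharing a pot share their feed, so the pot is the replicate. If normalised expression varies between pots with a standard deviation of about half a cycle, six per group gives a 95% interval of roughly 0.65 cycles either way, enough to resolve a twofold change.

Use two randomly assigned groups of six pots, all receiving B&D with 0.5 mM potassium nitrate from inoculation to day 26. Switch one group to 5 mM for 48 hours while the other stays at 0.5 mM. Harvest both together on day 28 and assay Lb1, Lb2 and Lb3 in one pooled nodule sample per pot. I am confident this answers your users' question.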